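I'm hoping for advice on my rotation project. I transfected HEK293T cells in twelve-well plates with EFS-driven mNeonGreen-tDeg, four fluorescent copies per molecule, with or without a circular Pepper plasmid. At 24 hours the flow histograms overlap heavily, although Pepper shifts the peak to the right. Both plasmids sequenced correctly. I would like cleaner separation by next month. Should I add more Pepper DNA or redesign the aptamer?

Work on the negative population first. Those cells contain no Pepper, so changing the aptamer cannot darken them. Your reporter is probably being made faster than it is removed, which can happen even with EFS.

Move the insert under UbC and under miniCMV, keeping EFS for reference. Run all three with and without Pepper at 24 hours, holding aptamer expression comparable. For each, divide the Pepper-positive mean by the Pepper-negative mean, and note any autofluorescence subtraction because it raises the answer. Choose the largest ratio that combines a nearly dark negative with adequate signal. UbC is the likely winner at around tenfold, against around twofold for EFS. With miniCMV you should get darkness but less signal.

If the glow persists, compare with an untagged reporter under the same promoter. A working tag cuts fluorescence by roughly 90%, and MG132 partly reverses that. Use qRT-PCR to see whether the bright controls have more transcript. The evidence for overload is indirect and the ranking is not widely tested, so let your own comparison decide.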